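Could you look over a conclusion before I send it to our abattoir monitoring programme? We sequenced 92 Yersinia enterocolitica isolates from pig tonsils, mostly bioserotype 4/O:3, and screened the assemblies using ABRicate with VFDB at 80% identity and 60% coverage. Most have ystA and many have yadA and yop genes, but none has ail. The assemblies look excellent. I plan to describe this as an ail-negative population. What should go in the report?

Hold that conclusion. Biotype 4 normally carries ail, and your ystA and plasmid hits point to missed calls. This screen can overlook every Y. enterocolitica carrier, probably because its reference is another species' divergent version. Excellent assemblies cannot fix that.

1. Most importantly, run a confirmed ail-positive Y. enterocolitica genome with identical settings. If it comes back blank, your negatives are uninformative. Y. pseudotuberculosis is unsuitable because it can pass while your species fails.
2. Look up the source species of your installed ail entry.
3. Annotate all 92 assemblies with Bakta and extract the ail candidates.
4. Align them to Y. enterocolitica ail to exclude relatives such as OmpX, using cutoffs that separate known carriers from non-carriers.
5. Compare the calls with sequence type and ystA. Missing plasmid genes may simply reflect loss in culture.

For now, write: "Carriage of ail is undetermined, because the screen returned no hits but can miss this gene in this species." Afterwards, give the confirmed count, methods, database version, thresholds and control results.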